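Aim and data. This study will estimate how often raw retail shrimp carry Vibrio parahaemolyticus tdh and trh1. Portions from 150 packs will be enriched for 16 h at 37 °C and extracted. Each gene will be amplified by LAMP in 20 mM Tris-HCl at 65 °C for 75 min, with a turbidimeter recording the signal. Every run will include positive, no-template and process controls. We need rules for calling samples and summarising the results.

The usual first choice is to call each reaction from its instrument trace and report the proportion positive, and that is appropriate here. Extra confirmation of negatives becomes necessary when low-buffer LAMP is read with a pH dye, because a trh1 set can amplify from enriched, autoclaved shrimp without a clear colour change. Our reactions are buffered and read by turbidity. That signal comes from magnesium pyrophosphate formed during DNA synthesis and needs no fall in pH, so this failure cannot affect our calls.

1. We will fix the turbidity threshold from the assay's operating procedure before examining any samples, and apply it throughout.

2. We will accept a run only if its positive controls cross the threshold and its no-template and negative process controls do not. Failed runs will be repeated once the fault is corrected.

3. We will score a gene as detected when its trace crosses the threshold within 75 min, and otherwise as not detected. An irregular trace, such as an abrupt jump from a bubble, will prompt one repeat. If it remains unreadable, the result will be listed as indeterminate.

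4. For each gene, we will divide the number of positive packs by the number with valid results and give a 95% Wilson confidence interval. Each pack will count once, however many reactions it needed.

5. We will tabulate packs positive for both genes, one gene or neither, and report indeterminate results separately.

6. We will describe the findings as detection after enrichment in the portion tested. Threshold times will not be converted into starting counts, since the bacteria multiply during enrichment.

Negatives from valid runs will enter the analysis as not detected, with no second assay added.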